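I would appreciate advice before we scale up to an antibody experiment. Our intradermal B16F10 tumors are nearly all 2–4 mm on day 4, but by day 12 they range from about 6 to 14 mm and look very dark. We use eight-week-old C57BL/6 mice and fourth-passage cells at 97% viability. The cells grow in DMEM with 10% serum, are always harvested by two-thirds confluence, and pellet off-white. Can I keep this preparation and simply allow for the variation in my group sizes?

Yes, keep your preparation and plan around that spread. I would suspect the cells if they had been reaching 80–100% confluence and pelleting black, since those cultures give small or missing tumors despite good viability. Yours stay well below that density and pellet off-white, so there is nothing to fix by rethawing. Dark tumors in the animal are ordinary for this line, and good batches span roughly 5–15 mm by day 12.

1. Choose the smallest difference in diameter you need to detect, d, and estimate the standard deviation, s, from your existing measurements. For two groups, about 16 × (s/d)^2 mice per group gives 80% power at a two-sided 5% significance level. Round up and add a few for exclusions.

2. Write down beforehand that tumors under 2 mm on day 4 will be excluded. They are unlikely to grow beyond 5 mm by day 12.

3. Expand the cells as you do now, with a first split at 50–60% and three to five passages in all. Use extra dishes for the larger cohort so that your harvest density stays the same, and keep glancing at the pellets.

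4. Shave mice aged seven to nine weeks and use those with pink skin. Gray or black areas are growing hair and tend to leak.

5. Confirm viability of 95% or more, put the suspension on ice, and finish injecting within an hour.

6. Deliver 2 × 10^5 viable cells to each mouse, checking depth by making sure the bleb shifts when you move the skin.

7. Measure on day 4, when more than nine in ten mice should have a tumor over 2 mm. Only if that fails do you need to revisit the culture records, counts, viability, and needle placement.

8. Apply your exclusion rule, then randomize the remaining mice so that starting sizes are balanced between antibody and control groups.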